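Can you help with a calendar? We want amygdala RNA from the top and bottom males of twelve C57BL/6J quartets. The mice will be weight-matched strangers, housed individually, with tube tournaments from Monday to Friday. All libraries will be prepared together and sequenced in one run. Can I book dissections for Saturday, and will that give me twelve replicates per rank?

Batch effects would be most people's first thought, but processing everything together deals with those. Your date depends on something else, namely that a lasting relationship will arise from the few moments spent measuring it. Where subjects have no other contact, a deadline may just freeze an order that was still moving.

Males acquainted only through the tube can continue exchanging ranks for a week, probably because they have had no real territorial encounters. Friday would give you twelve labels per rank, but perhaps far fewer settled dominants and subordinates. Expression differences would shrink, and after dissection you couldn't retest. Labs have had mixed results here, so check a first cohort before fixing dates.

Allow about three weeks. Begin with five to seven days of single housing. Give the next six or so to twelve resident-intruder sessions per quartet, 30 to 60 minutes each, with every male hosting every other. Relative defensiveness in those sessions offers an early hint of low rank, which attacks and weight won't. Then schedule at least seven days of paired tube round robins. Count a quartet as a replicate, and book its dissection, only when its stability exceeds simulated chance and its order has persisted through four round robins.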